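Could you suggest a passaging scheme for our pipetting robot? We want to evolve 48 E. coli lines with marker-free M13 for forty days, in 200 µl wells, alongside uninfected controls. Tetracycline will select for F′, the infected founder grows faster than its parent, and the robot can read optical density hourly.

Your design needs an optional genetic element to last through hundreds of divisions. With no selection for it, cells that miss their share survive and multiply. This probably explains why simple dilution can leave most M13 lines without phage, growth advantage notwithstanding. Tetracycline holds only the plasmid, and growth may remain fast, so your robot could record weeks of convincing curves from phage-free wells.

Program a daily addition of roughly 1% uninfected ancestor, which can sustain the phage. Load a reservoir with a fresh overnight culture from frozen stock, adjusted to your lines' density and then diluted 1:100. Have the robot combine 2 µl of this, 2 µl of the old culture and 196 µl of medium, for controls as well. Every fifth day, filter samples from all wells and spot them on a susceptible lawn to see which still release phage.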